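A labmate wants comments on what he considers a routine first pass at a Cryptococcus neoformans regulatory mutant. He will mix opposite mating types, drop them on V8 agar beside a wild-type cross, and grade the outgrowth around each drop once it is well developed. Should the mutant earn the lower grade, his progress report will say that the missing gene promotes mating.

Grading the edge once is the customary approach, but it can confuse a derepressed cross with a defective one. In serotype D on V8 in light, crosses without the repressor Ssn8 produce filaments before wild type and later have less fringe. The same reversal is possible, though not certain, with his regulator.

He should divide each equal mixture, spotting part and diluting the rest until cells are sparse. The dilution goes at one side of a V8-coated slide, which he tilts to spread it. He needs wild-type, one-mutant-parent, two-mutant-parent, reconstituted and overexpression crosses, plus each parent alone, all at 26°C in light. At 8–9, 18 and 44 hours, he should note which have started and photograph slide interiors at 100–200×, keeping edge scores separate. Only filaments beyond the parents' own count as mating.

Outcomes differ from lab to lab, so he should compare spots and spreads for these particular strains. Agreement lets him keep his usual grading. If they disagree, the report should take its conclusion from onset and interiors together.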